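Golgi-Cox staining is meant to reveal neurons by steeping brain in metal salts for weeks. Thawed, unfixed tissue digests itself when warm, probably before the stain penetrates, so fewer neurons appear unless the jar stays cold.

Culture medium supplemented with keto isoleucine can lose the vitamin riboflavin before any cells arrive, apparently through faster breakdown. Like the brain tissue, it deteriorates before the intended process gets started, although the chemistry differs.

**Exercise**

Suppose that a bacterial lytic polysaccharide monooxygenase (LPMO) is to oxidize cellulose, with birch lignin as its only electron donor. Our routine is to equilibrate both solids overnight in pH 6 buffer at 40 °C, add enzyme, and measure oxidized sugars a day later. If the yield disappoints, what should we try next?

**Solution**

Here too, materials have hours to alter before they are used. The slurry awaits enzyme as the tissue awaits stain and the medium awaits cells. With wheat-straw lignin and a fungal LPMO, a day's warm premixing can reduce yield, for unknown reasons. We might therefore reject a useful donor, though reports are mixed and for birch this is only a suspicion.

Try adding fresh lignin, cellulose and enzyme together. Run replicates beside the overnight routine, with equal time after enzyme addition, and subtract matching no-enzyme blanks. Chilling, which helps brain tissue, is untested here, and soaked, washed lignin may support almost nothing. Keep the overnight step only if its yield matches or exceeds that of fresh assembly.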